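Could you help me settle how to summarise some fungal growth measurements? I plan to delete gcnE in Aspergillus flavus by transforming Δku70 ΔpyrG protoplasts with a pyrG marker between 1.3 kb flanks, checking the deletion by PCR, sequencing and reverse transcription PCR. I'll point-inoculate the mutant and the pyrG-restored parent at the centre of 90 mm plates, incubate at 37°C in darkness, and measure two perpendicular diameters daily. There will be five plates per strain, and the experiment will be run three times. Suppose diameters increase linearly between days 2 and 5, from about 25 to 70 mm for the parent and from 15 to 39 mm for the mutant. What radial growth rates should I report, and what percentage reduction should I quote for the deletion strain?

The ingredient most likely to do more than its intended job is the pyrG marker. If it were poorly expressed at the gcnE locus, uracil limitation could slow the mutant. Your pyrG-restored parent removes the main nutritional difference, and the marker would have to work very badly to nearly halve growth. That is unlikely, and a plate supplemented with uridine and uracil would check it. The ku70 deletion is shared by both strains.

The plates could also interfere, through drying at 37°C or colonies meeting the wall. However, the parent still has 10 mm of clearance on day 5, and linear growth shows that neither effect matters appreciably. Differences in inoculum or germination mostly shift the starting size, which using slopes removes.

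The parent's diameter increases by 45 mm in three days, or 15 mm/day, and the mutant's by 24 mm, or 8 mm/day. Halving these, report radial growth rates of 7.5 mm/day for the parent and 4.0 mm/day for the mutant, a reduction of about 47%. Average the two diameters, fit each plate's slope over days 2–5, and give the mean and spread across the three experiments.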